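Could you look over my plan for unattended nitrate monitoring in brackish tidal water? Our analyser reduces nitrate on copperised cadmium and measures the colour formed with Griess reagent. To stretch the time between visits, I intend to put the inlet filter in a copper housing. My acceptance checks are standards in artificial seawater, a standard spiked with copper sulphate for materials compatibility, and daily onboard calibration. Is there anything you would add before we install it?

Checking clean standards and a copper spike is the customary approach, but both can pass while field readings run 20–90% low. Cadmium systems tolerate the Cu(II) in your spike. In estuarine water, thiols and chloride seem to hold leached copper as Cu(I), which destroys the diazonium intermediate needed for colour. That mechanism is inferred. Your column proves nothing about the housing, because cadmium corrodes first and keeps its copper coating metallic.

I would replace the housing with plastic, use a 0.45 µm polyethersulfone filter, and establish on site how often it needs changing.

If you still want copper, collect fresh site water spanning your salinities. Draw replicate portions through each housing, letting them stand as long as they would in service. Work out 100 × (copper result/plastic result − 1), and reject the housing if this percentage is negative beyond replicate scatter. Also challenge it with nitrate in artificial seawater containing 8 mg/L glutathione, which supplies a thiol.

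Once installed, check the analyser against simultaneous bottles filled away from the inlet.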